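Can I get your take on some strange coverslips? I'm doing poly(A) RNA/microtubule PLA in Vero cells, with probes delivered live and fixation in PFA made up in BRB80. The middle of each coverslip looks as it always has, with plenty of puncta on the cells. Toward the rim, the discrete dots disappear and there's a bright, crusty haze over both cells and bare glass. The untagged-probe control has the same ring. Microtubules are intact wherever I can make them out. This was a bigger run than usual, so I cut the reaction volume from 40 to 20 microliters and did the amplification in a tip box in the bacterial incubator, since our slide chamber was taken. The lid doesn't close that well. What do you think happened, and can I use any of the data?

Your coverslips almost certainly dried from the edge inward during amplification. Half the volume, a leaky lid and a long incubation in a dry incubator would concentrate salts and fluorescent detection oligos at the rim. Haze on bare glass and in the untagged control fits that, and the intact microtubules suggest fixation was fine.

The rims are unusable, but the centers may be fine. I would decide this way:

1. Take a tiled overview and exclude the ring plus a margin of a few cell widths, using one rule for all coverslips, set blind to treatment.
2. Check that the centers of the untagged controls have their usual low counts.
3. Plot puncta per cell against distance from the center. Counts should be flat across the area you keep, since partial evaporation can change amplification without leaving a crust.
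4. Compare central counts, spot size and background in your reference condition with earlier runs.

If those checks pass, use the central fields and record the exclusion, but confirm any modest treatment difference in a clean run. If there is a gradient, or some conditions dried more than others, treat the run as qualitative. Extra washing rarely removes dried-on signal, and background subtraction won't recover the lost dots.

Next time, go back to 40 microliters and use a sealed food container lined with wet paper towels, prewarmed to 37 °C and kept level. The bacterial incubator is fine once the box is airtight. Use the same chamber for the antibody and ligation steps, and drain only a few coverslips at a time, since they can also dry while waiting for reagent in a big run.

If you need to stretch the kit, invert each coverslip onto a 20 to 25 microliter drop on Parafilm inside that chamber, which leaves very little surface exposed. Try it first with a spare coverslip and buffer for the full amplification time, and float it off with wash buffer to protect the cells.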